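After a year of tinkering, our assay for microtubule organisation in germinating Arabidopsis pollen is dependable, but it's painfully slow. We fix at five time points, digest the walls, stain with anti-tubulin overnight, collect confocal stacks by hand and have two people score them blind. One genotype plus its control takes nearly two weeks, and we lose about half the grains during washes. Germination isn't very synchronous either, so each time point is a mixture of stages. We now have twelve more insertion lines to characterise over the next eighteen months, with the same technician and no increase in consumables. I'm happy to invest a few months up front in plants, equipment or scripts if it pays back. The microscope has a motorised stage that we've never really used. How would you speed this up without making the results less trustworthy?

I'd switch to live imaging, using the motorised stage to follow many grains. That removes digestion and washes, and aligning each grain to its own germination time solves the asynchrony. Use LAT52::mCherry-MBD, an N-terminally tagged MAP4 microtubule-binding domain. It can label both grains and tubes, whereas tagged tubulins and EB1 often show no filaments in Arabidopsis grains.

Reporter performance varies between labs, and MBD can bundle microtubules, so spend the first few months making a moderately expressed line and validating it against your staining, in wild type and a known mutant. Check that filaments are visible inside grains without excess bundling, and that germination, tube growth and fertility are normal. Start crossing all twelve lines as soon as it passes in wild type, since homozygous mutants take roughly five to six months, and use wild-type siblings carrying the same reporter dose as controls.

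Mount mutant and control under agarose medium in one humid, glass-bottomed dish at 22 °C. Start with ten to twenty positions and stacks reaching the grain's centre every five minutes for three hours, comparing germination with unimaged fields to catch light damage. If you buy anything, make it hardware autofocus.

Script the cropping, filename blinding and orientation measurements. Once these agree with your manual scores, the second scorer need only check a fifth. Use three independent days per genotype, treating plants as replicates. I'd expect about a week per line, with much less bench work.

Keep staining to confirm hits and for lines that silence the reporter. If the reporter fails in grains, batch several genotypes per control, wash in 10 µm mesh baskets and automate acquisition anyway.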